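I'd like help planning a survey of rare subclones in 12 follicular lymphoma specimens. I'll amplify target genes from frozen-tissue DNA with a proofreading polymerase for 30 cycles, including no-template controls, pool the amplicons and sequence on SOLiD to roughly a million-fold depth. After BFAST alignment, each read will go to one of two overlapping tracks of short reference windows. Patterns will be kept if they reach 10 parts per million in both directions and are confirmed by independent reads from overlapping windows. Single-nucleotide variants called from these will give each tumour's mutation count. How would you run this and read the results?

I'll follow a variant from the tissue onwards. First it has to enter the tube. At 10 parts per million, one mutant copy requires 100,000 gene copies, about 330 ng of DNA, and dependable sampling takes micrograms. With less input, million-fold depth just rereads the same molecules.

Next comes PCR, where new variants are made. A proofreading enzyme makes roughly one error per million bases per doubling, give or take severalfold. Over 20–30 doublings, that is about 20–30 parts per million per position, concentrated in particular substitutions and hotspots, with DNA damage adding more. The background therefore sits at or above the threshold at many sites, and no-template controls cannot reveal it.

Would the filters remove it? SOLiD's two-base encoding and the agreement checks reject many reading errors. But a PCR error is copied into both strands and becomes a real molecule, so it appears in both directions and in both window tracks. Those reads are independent observations of the same faulty product. I'd expect hundreds or more false calls across a few kilobases, potentially outnumbering the real ones.

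At alignment, some true variants can also be lost, because short reads from heavily hypermutated regions may fail to map. That would undercount the most mutated clones, although probably less seriously than PCR inflates the totals.

So I wouldn't read these totals as tumour mutation counts. I'd barcode each specimen, use measured microgram inputs, amplify each in two independent reactions, and carry non-lymphoid normal DNA through the whole process. I'd call only variants that exceed the control background for that position and substitution in both reactions, since hotspot errors recur. The practical floor will probably be roughly 0.01–0.1%. I'd also realign to each tumour's consensus and count clonal variants separately. To reach 10 parts per million, I'd use duplex molecular tags attached before amplification.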